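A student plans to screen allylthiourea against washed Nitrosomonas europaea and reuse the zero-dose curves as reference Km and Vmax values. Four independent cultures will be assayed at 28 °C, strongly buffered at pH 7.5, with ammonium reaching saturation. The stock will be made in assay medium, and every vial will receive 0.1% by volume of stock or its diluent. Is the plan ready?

Model answer: Acidification during ammonia oxidation is the obvious concern, but the strong buffer addresses it. A subtler question is whether a vehicle control can represent untreated cells. A carrier with inhibitory activity lowers the baseline and makes departures from normal look too small.

That requires an active substance in the carrier. DMSO at 0.1% can be one, lowering both apparent Km and Vmax by roughly 10% to a third without affecting growth, apparently more in Nitrosospira multiformis. Reports are mixed, so controls containing it should be checked against solvent-free curves.

Here the diluent is the assay medium itself, so the zero-dose cells encounter nothing new. The plan is ready. The student should fit each culture's curve separately and report the zero-dose means, with confidence intervals, as uninhibited kinetics.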